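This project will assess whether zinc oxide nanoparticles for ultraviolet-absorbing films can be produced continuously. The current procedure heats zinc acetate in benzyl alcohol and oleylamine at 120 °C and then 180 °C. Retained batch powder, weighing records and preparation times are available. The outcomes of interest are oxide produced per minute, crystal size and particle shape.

The central design choice is to co-feed water and allow it to boil. An undivided precursor stream risks clogging, while steam is believed to drive the liquid reaction droplets through. No back-pressure regulator will be fitted, because preventing boiling could remove this protection.

1. We will first add water to a small batch before heating and check that the desired oxide still forms. The method has been demonstrated only for ceria and cannot be assumed to suit moisture-sensitive precursors.

2. We will deliver about 0.05 M precursor at 2 mL/min and water at 1.5 mL/min to an unheated T-junction. The stream will cross 3 m of 1 mm bore fluoropolymer tubing at each reaction temperature, then 3 m for cooling. The outlet will be anchored in a vented collector behind a fume hood shield.

3. We will determine transit time with a tracer. The nominal value, πr²L/Q for inner radius r, length L and total flow Q, is about 40 seconds per zone, but it does not hold during boiling. Yield will guide changes in length, with no attempt to match batch holding times.

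4. We will collect timed fractions, locate the solids, wash them with ethanol and cyclohexane, and dry and weigh them. Agreement between fractions will indicate steady operation, while a decline will prompt inspection for deposits.

5. We will correct flow and batch masses by thermogravimetry, since surface water and ligands inflate them. Recovery will be corrected flow output divided by theoretical output, which is zinc concentration × precursor flow × 81.4 g/mol, or about 8.1 mg/min.

6. We will compare both powders by diffraction for phase and line broadening, and by electron microscopy for shape and agglomeration. Flow crystals may be larger, so their suitability for films will be judged separately from throughput.

Conclusions will apply only to the run lengths tested. These measurements will not prove the steam mechanism or characterize pressure fluctuations and long-term fouling.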